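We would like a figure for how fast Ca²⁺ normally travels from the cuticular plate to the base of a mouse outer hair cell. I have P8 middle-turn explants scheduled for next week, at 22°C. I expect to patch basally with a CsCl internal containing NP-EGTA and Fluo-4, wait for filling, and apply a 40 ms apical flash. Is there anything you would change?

A travel speed comes from watching released Ca²⁺ light up dye at successive points, so it reflects whatever buffers the Ca²⁺ meets along the way. Your pipette would be exchanging solutes with that cytosol throughout. After whole-cell loading, these cells give much smaller responses, and the signal moves toward the base at about a third of its speed in intact, AM-loaded cells. You could not quote that as their normal speed.

Change the loading. Freshly dilute NP-EGTA AM and Fluo-4 AM from 4 mM DMSO stocks to 20 µM in DMEM plus 250 µM sulfinpyrazone. Give the explants 40 min at 37°C, wash three times with L-15, and go directly to imaging at 22°C, avoiding swollen or blebbed cells.

Start with your 40 ms flash, at 355 nm over about 5 µm. Flat-topped responses probably mean saturated dye, which could raise the apparent speed, so shorten the flash until they clearly shrink and report any speed change against amplitude. Take next week's figure from the ΔF/F₀ front in those unpatched cells.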